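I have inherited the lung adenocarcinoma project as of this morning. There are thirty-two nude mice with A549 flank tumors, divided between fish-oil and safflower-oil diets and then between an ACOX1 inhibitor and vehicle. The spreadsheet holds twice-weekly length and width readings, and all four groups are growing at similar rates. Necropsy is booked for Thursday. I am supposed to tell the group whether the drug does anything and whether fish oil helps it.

These numbers come from closing calipers around a lump, so they include everything inside it. In fish-oil-fed animals, blocking ACOX1 can thin out the cancer cells while the lump persists, seemingly padded by fluid, necrosis and maybe stroma. That could conceal both the drug effect and its dependence on diet. The evidence is slim, so I cannot assume a hidden response, but I can look for one.

Today I will record viable cancer burden as the deciding endpoint, noting that I chose it after seeing the growth data. Calipers will continue for welfare limits and curves.

On Thursday, I need every mouse to have had the same time on treatment. I will photograph and weigh each tumor, cut it in half, drain it the same way every time and weigh it again. The difference is my fluid measurement. Full cross-sections will go gently through fixation and paraffin, and I will request at least three evenly spaced levels. Each needs pan-keratin, vimentin and a nuclear stain, plus H&E on the next section.

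Above all, I must analyze the entire section. If I hunt for tidy fields, I will be selecting the places where the drug did least. I will code the slides, lock the thresholds and mask skin. A cell counts only if it has keratin, has an intact nucleus and sits outside necrosis, because dead remnants can still stain. Vimentin-positive, keratin-negative stroma gets its own column.

My viable fraction is qualifying cell area over total tissue area, with necrosis and stroma left in and tears and emptied cavities taken out. Multiplying by drained weight gives one burden per mouse, and I will show both factors. Then I will compare inhibitor with vehicle on each diet and test the interaction using log burden.

Before presenting, I will hand-annotate slides from every arm, tally lost tissue by group and see whether composition explains any disagreement with the calipers.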